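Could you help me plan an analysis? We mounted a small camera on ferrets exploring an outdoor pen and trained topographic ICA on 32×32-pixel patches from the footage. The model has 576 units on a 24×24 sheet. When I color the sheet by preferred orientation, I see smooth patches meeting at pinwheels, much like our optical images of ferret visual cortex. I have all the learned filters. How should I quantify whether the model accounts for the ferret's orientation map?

First find out whether those patches exist in visual space. Ferret V1 is smoothly retinotopic, so a cortical domain serves a compact part of the visual field. Your sheet is arranged by energy correlations and is only locally retinotopic. Two distant patches on it can view the same pixels at orthogonal orientations.

1. Fit a Gabor to each filter. Drop fits whose mean absolute error exceeds 12.5% of the filter's range.
2. Draw every remaining unit at its fitted center in the image patch, with a cyclic color for orientation modulo 180°. Do not smooth. This is the map to judge, and the sheet goes beside it for comparison.
3. Divide the orientations into K equal ranges, using K = 4, 5 and 6 in turn.
4. For each class of M units, count centers in B equal spatial bins, with B near M. Calculate D = Σ p log(pB), where p is a bin's fraction of the centers and empty bins add zero.
5. Find the percentile of D among 10,000 sets of M uniformly random points in the same region.
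6. Shuffle orientations among the fixed centers and recompute D, to control for uneven placement.
7. Confirm that the test detects synthetic domains with your unit count, field size and realistic receptive-field scatter.

An ordinary D means no detectable domains. A D in the lowest 5% means that similar orientations are spread more evenly than chance. Both count against a ferret-like map. A high D alone settles nothing, because crowding of all the centers also raises it, so consult the shuffle.

I expect a salt-and-pepper mixture, although the evidence for that comes from a narrow range of images, and your footage needs its own check. Compare spacing and pinwheels with your optical images only if domains survive.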